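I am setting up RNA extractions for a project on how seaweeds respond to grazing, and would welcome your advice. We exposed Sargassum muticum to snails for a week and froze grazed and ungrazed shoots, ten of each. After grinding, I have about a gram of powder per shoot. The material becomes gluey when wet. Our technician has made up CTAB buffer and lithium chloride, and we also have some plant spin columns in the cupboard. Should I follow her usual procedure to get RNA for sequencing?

Lyse the frozen powder in the CTAB buffer she has prepared, extract with chloroform without phenol, and precipitate with lithium chloride as usual.

The choice follows from the seaweed's lineage. That routine is a poor default for agar-producing reds such as Gelidium, where lengthy handling loses RNA and a rapid guanidine and silica column preparation recovers several times more. Your Sargassum is a brown alga, so that concern does not apply. Browns are rich in phenolics and viscous alginate, which probably explains why they give poor yields on columns and do better with CTAB. The columns can stay in the cupboard.

Use 150–200 mg per extraction, and expect a few micrograms or more. Recovery can vary with species and season, so begin with three portions of one powder. Check that they meet your facility's quantity requirement and have a 28S/18S ratio of at least 1.0. Absorbance ratios should be close to 2, although they are unreliable below about 80 ng/µL. Then process the grazed and ungrazed shoots identically, including a DNase treatment before sequencing.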